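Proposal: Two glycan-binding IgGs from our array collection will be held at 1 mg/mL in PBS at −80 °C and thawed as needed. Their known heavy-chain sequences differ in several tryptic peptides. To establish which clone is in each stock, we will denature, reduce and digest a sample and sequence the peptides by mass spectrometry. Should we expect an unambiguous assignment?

Review: Repeated stress on an unprotected protein made me pause. It can create new binding, probably through aggregation or partial unfolding, which misleads whenever binding is the readout. On a glycan array, IgG frozen this way can show false, selective-looking signals even with a normal size-exclusion trace. That application calls for 0.2 M trehalose or 1% BSA before freezing, and inspection of artifact-prone spots.

These stocks may well suffer such damage. However, your answer rests on amino acid sequence, which freezing does not rewrite, and you will unfold everything deliberately anyway. Expect a clear assignment, provided that the distinguishing peptides are detected. Store the stocks in PBS as proposed, run the usual digest, and match those peptides to each clone. This identification needs no stabilizer.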